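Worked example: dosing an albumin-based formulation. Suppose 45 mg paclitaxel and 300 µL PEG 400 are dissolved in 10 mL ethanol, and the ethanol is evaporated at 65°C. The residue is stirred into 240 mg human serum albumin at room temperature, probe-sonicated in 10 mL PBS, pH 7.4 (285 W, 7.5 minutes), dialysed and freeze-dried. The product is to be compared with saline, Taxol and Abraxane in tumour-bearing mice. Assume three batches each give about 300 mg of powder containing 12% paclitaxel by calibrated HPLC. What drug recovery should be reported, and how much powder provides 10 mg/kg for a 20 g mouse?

Each batch contains 300 mg × 0.12 = 36 mg of paclitaxel, out of the 45 mg you added. The mass balance is reasonable: 36 mg of drug and up to 240 mg of albumin leave roughly 24 mg or somewhat more for residual PEG, salts and moisture, with most of the PEG 400 lost in dialysis.

I did consider whether processing might unfold the albumin. It never meets the 65°C step, but probe sonication and freeze-drying can cause some unfolding or aggregation. To alter your figures, that would have to trap drug against extraction or prevent the powder from dispersing evenly. Paclitaxel binds noncovalently, and the usual organic extraction for HPLC denatures albumin anyway, so its earlier folding state should matter very little. Aggregation severe enough to spoil dosing would generally show as clumps or sediment on reconstitution, and nothing here suggests that. Subtler structural changes could influence how the carrier behaves in mice, but would not change the amount of drug in a weighed portion.

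Report 80% drug recovery (36/45), distinct from the 12% drug loading. A 20 g mouse at 10 mg/kg needs 0.20 mg of paclitaxel, which is 0.20/0.12, or about 1.67 mg of powder. Reconstituting at 16.7 mg of powder per mL gives 2 mg/mL paclitaxel and delivers that dose in 100 µL. Dose Taxol and Abraxane to the same 0.20 mg of paclitaxel.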